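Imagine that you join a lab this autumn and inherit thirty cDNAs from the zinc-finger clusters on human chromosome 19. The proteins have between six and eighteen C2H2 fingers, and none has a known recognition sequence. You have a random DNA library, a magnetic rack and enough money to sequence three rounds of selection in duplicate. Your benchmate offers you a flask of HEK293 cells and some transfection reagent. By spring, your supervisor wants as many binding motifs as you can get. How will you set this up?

Thank your benchmate, and order wheat germ extract. Where you make the protein is probably your biggest decision. Human cells sound ideal, but budget for about five motifs from your thirty with lysate, three with E. coli-based translation and fifteen or so with wheat germ. Nobody knows why. It may offer eukaryotic folding without competing human chromatin. Those figures are loose, since construct design and protocol also contribute. You can check by running matched constructs, including known binders, in one batch and counting reproducible motifs.

Now for the bench work. First, clone into an SP6 wheat germ vector with N-terminal eGFP, making both full-length and array-only versions of the large proteins. Second, run a high-yield coupled transcription-translation reaction, allowing 5 µL per selection per cycle. Third, load anti-GFP antibody onto protein G magnetic beads, using 1 µL of slurry per selection.

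Fourth, block beads and plates with BSA for 15 minutes and wash. Capture your protein for an hour at room temperature, then wash off the extract and template DNA. Fifth, bind the library for an hour in mild, zinc-supplemented buffer at pH 7 with about 140 mM KCl, and wash extensively. Sixth, amplify, run one extra cycle with fresh primers and nucleotides, and treat with mung bean nuclease to suppress single-stranded artifacts. Repeat the selection, then sequence.

You will be tempted to trust the greenest tubes. Please don't. Preparations that fail usually glow and blot as nicely as those that work, so those checks only catch failed expression. Your verdict comes from motif enrichment, confirmed by another assay or at least a replicate. A match to the recognition code helps, but real motifs can disagree with it, and one array can have several.

Keep that flask for wheat germ failures and for proteins you suspect need mammalian modifications or partners. Some may have no sequence preference to find.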